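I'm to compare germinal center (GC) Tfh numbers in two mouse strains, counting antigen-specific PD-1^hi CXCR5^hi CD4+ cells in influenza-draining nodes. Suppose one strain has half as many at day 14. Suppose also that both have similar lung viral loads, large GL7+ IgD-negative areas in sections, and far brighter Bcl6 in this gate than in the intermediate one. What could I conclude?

Unequal infection is the obvious worry, but the viral loads match.

I would be naming a cell type from its markers, which misleads whenever another stage shares them. That can happen here: before GCs form, this gate can hold cells with only intermediate Bcl6, inflating the GC-Tfh count. Labs differ on this, so it needs checking in each model.

But that error requires an immature response, and my supposed results already supply the check. The GL7+ IgD-negative areas are GCs, and Bcl6 in the gate clearly exceeds the intermediate level. Those are the two requirements for calling cells GC-Tfh, and both strains meet them. I'd count the gate as usual and conclude that one strain has half as many GC-Tfh cells at day 14.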